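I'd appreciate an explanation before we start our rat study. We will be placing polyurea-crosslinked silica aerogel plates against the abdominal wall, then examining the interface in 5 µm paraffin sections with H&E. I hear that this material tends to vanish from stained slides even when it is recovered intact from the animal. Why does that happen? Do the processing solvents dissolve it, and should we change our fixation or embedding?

It vanishes because it does not stick well enough to the slide. The aerogel survives formaldehyde fixation and paraffin processing and can be cut with the tissue, but early in staining it readily detaches from poly-L-lysine, silane and Superfrost surfaces. On egg albumin-coated glass it stays through coverslipping, although I can't tell you which molecular interaction makes the difference.

You can see where the loss occurs for yourself. From a block with a plate exposed, collect several sections in turn on albumin and on your regular slides. Dry and stain them as one set, examining each while still in wax and again when coverslipped.

A plate missing in wax points to cutting or transfer. Survival on albumin alone tells you to use it, survival on both clears your regular slides, and survival on neither means albumin by itself won't suffice for you.

Never read an empty plate outline by itself as degradation. Recut it onto albumin, or record it as not assessable. Keep your fixation and embedding, and order albumin-coated slides.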